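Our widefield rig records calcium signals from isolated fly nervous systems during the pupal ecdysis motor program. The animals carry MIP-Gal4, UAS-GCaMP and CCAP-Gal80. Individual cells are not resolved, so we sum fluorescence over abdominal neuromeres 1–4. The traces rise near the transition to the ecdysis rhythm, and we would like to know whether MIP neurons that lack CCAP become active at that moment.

The recording region contains the very CCAP neurons in which CCAP-Gal80 leaves MIP-Gal4 partly active. These cells initiate ecdysis, so they could contribute at precisely this moment.

After background subtraction, the signal is approximately F = Σ gᵢbᵢ, where gᵢ is the amount of indicator in cell i and bᵢ is its calcium-dependent brightness. A cell drops out only when gᵢ is negligible. That requires enough Gal80 for its Gal4, whichever promoter supplies it. These neurons also express bursicon, and Pburs-Gal80 or Burs-Gal80 does suppress MIP-Gal4 in them.

Therefore, repeat the recordings with a bursicon line. Since the evidence for its advantage is qualitative and larval, first combine each Gal80 with MIP-Gal4 and UAS-mCD8-GFP and stain at the recording stage. The CCAP cells in 1–4 should lack GFP while the target cells retain it. Expect the CCAP/MIP cells in 8–9, mapped as lacking bursicon, to stay labeled, and check whether their processes enter your region. Assign the rise to other MIP neurons only once these sources are excluded.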